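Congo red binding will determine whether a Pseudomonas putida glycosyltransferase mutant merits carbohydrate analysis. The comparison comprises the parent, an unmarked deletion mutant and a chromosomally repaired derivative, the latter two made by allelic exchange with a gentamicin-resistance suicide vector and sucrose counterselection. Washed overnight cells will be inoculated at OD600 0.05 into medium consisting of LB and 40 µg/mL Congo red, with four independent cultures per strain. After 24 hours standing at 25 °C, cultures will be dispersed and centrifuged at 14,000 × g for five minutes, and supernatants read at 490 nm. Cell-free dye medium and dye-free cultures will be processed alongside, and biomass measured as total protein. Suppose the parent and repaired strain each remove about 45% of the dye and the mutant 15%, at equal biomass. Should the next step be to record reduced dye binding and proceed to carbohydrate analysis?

Less absorbance at 490 nm means more binding only if the missing colour has gone down with the pellet. Bacterial pigments or cells left in suspension could raise the mutant's absorbance and make it seem to bind less, but my dye-free cultures would expose both. Congo red can also precipitate in salty medium or stick to tubes, and the cell-free samples account for that. Its colour depends on pH, although the main transition lies below about pH 5, and Pseudomonas growing in LB tends to make the medium mildly alkaline.

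Could the cells be destroying the dye? Some bacteria reduce azo bonds when oxygen is scarce, as it will be at depth in a standing culture. To explain my result, however, deleting a glycosyltransferase would have to remove most of that activity while leaving growth unchanged. I cannot strictly exclude this, but a change in surface material is a much more direct consequence of losing such an enzyme, and the analysis I am considering would test that explanation anyway.

The mutant is not simply offering fewer cells to bind the dye, since biomass is equal, and total protein is not distorted by clumping as optical density would be. A secondary mutation acquired during allelic exchange is also unlikely to be responsible, because repairing the locus restores the parental value. The finished strains carry no resistance marker and grow without gentamicin, so antibiotic stress does not separate them. A gap of thirty percentage points, with four cultures per strain, is well beyond ordinary pipetting error.

Congo red binds protein fibres as well as polysaccharides, so I cannot tell from this which molecule has changed. That limits what I can claim, but I am only deciding whether the mutant deserves a closer look, and further dye assays would not identify the molecule either.

I am confident enough in the phenotype for that purpose. I will record reduced Congo red binding under these conditions and proceed to carbohydrate analysis with all three strains.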